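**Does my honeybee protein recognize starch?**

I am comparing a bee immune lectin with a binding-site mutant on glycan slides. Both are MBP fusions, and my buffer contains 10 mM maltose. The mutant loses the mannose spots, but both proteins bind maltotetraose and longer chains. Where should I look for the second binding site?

**Best answer:** Look at your maltose-binding protein tag. Even at 10,000 times its Kd, maltose can fail to keep MBP off arrayed maltodextrins. Swap it for maltotriose, which has about six times the affinity. Use 10 mM for a 15-minute preincubation and the protein and antibody incubations, then 1 mM whenever you wash. The wash dose is less certain, so check that those spots appear with equimolar MBP alone and vanish under this treatment. Maltotriose could mask a real starch site too, so switch tags before pursuing one.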